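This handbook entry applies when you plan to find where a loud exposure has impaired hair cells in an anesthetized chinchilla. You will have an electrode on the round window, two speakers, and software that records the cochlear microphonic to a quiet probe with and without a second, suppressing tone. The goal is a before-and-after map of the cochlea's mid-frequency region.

1. Put the suppressor at the frequency to be tested. The residual, which is the vector difference between probe responses without and with it, reflects the suppressor's place.
2. Divide that frequency by 2.1 to get the probe. Keeping the tones close costs signal. With a 4-kHz probe, the residual lies about 18 dB below the probe-alone response at close spacing, but only about 8 dB below at this ratio.
3. Deliver the probe at 30 dB SPL and the suppressor at 55 dB SPL from separate speakers. A louder suppressor may blur localization.
4. Run every condition twice, because half the difference between repeats estimates noise. Accept baselines more than 6 dB above noise, and otherwise improve the electrode or averaging. A small residual alone does not show damage.
5. Sweep at the fixed ratio before and after exposure, so that each place has its own baseline.
6. Report the injury at the suppressor frequencies where the residual fell, since probe frequencies would put it about an octave too low.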